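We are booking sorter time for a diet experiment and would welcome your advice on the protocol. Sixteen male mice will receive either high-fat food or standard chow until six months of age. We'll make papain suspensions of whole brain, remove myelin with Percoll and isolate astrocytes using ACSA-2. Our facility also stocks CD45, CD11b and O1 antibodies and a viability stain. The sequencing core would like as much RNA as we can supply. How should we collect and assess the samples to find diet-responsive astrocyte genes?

The most important choice is where you draw the ACSA-2 gate. Taking every positive event is tempting when RNA is scarce, but adding the intermediate events to the high cells raises both neuronal and endothelial markers. The other antibodies don't prevent this, as they target immune cells and oligodendrocytes. Nor can you rely on adult neurons dying during digestion, because the core will sequence whatever RNA you deliver.

1. Select live singlets negative for CD45, CD11b and O1. You still need these exclusions, since mature oligodendrocytes stain weakly for ACSA-2 and myeloid Fc receptors can bind the antibody.
2. Draw one gate around the ACSA-2-high population and another around the intermediate events. Display each on forward versus side scatter and confirm that they differ.
3. Before using the diet cohort, compare high-only, high-plus-intermediate and unsorted samples by qPCR for astrocyte, neuronal and endothelial markers. Write down the yields. Evidence is limited on how large the marker increase is, and the number of astrocytes lost with the tighter gate isn't established, so this pilot gives you figures to discuss with the core. If neither sort depletes the unwanted markers well, revisit the preparation and gating.
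4. For the real samples, collect only high cells, with the same criteria for both diets.
5. After sequencing, compare log2 transcripts per million for Aldh1l1, Slc1a2 and Aqp4 against neuronal Tubb3, Dcx and Reln and endothelial Pecam1 and Tie1. The astrocyte genes should be strong and the others very low but detectable, even without a CD31 exclusion.
6. Inspect Snap25 and Syt1 too, because Dcx and Reln cover only some neurons. There is no established level to expect for these two broader markers.

Book the pilot first, then sort the cohort high-only and confirm that both unwanted signals are low before comparing diets.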